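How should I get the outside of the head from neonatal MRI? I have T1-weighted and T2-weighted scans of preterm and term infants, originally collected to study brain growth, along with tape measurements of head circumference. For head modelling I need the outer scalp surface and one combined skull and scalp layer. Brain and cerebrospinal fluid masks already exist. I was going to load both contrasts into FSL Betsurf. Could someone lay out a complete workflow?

Begin with automatic thresholding of the T1, and run Betsurf on T1 alone for comparison. The second contrast is not a harmless extra. It can roughly double the mean scalp error and inflate the 95th percentile even more, with trouble possible throughout 32 to 44 weeks postmenstrual age. Weak scalp contrast on T2 may mislead the fit, although that cause is unconfirmed.

1. Discard scans in which the scalp is cropped, or its outline is distorted by motion or swelling. With brain-focused scans, you may lose about half to cropping.
2. For each candidate T1 threshold, calculate w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Keep the threshold with the highest score.
3. Fill the head mask in the axial, coronal and sagittal planes, and extract a boundary one voxel thick. Subtract your brain and fluid mask from the filled head to get the combined layer.
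4. Manually trace about three infants at each of four ages. Ask other raters to repeat a couple, since their disagreement sets the error floor.
5. Compute nearest-boundary distances from manual to automatic surfaces and back again. Plot each infant's mean, 95th percentile and maximum against age.
6. Among methods with similar means, take the one with the smallest tail errors. Expect that to be thresholding, because even T1-only Betsurf can be a centimetre out locally while averaging under a voxel. Admit T2 only if it improves these measures.
7. Compare model circumferences with your tape values. A correlation around 0.9 is attainable, but check for a consistent offset too.

The evidence behind this advice is slim, and tracing on T1 may favour T1-based methods, so do the validation. None of it settles the choice for older subjects, inner skull surfaces or separating skull from scalp, where T2 may still help.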